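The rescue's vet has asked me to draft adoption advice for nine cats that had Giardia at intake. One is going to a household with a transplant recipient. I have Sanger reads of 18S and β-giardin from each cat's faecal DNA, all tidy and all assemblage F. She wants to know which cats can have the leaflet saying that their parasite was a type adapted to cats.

What catches my eye is that only 18S and β-giardin were run. Both often miss assemblage B, so a cat carrying F plus B could give exactly these tidy reads. The leaflet will have to wait. I'll run GDH on all nine, adding a B-specific PCR if needed, and check on known mixtures that the panel reveals A and B alongside F. Reliable A or B at any locus means potentially zoonotic carriage. If the extra assays fail, that cat stays undetermined. Only successful tests can support "no zoonotic assemblage detected".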